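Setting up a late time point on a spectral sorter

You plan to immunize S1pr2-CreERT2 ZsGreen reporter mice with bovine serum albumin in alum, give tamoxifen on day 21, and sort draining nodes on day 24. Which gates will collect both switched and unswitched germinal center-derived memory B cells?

ZsGreen⁺ CD38⁺ GL7⁻ may be insufficient. The driver also marks activated cells, and even with late tamoxifen, about half of labeled memory can be little-divided and possibly of other origin. Experience differs across labs, so test yours. Mostly switched or CD80⁺ PD-L2⁺ memory, with few labeled CD38⁺ GL7⁺ IgD⁺ cells, probably needs nothing more. Otherwise, sequence labeled IgD⁺ memory. If many antibodies are near germline, add the Vav-tTA/tetO-H2B-mCherry division reporter, start six days of doxycycline three days before tamoxifen, and collect labeled memory whose mCherry is as low as that of germinal center cells.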